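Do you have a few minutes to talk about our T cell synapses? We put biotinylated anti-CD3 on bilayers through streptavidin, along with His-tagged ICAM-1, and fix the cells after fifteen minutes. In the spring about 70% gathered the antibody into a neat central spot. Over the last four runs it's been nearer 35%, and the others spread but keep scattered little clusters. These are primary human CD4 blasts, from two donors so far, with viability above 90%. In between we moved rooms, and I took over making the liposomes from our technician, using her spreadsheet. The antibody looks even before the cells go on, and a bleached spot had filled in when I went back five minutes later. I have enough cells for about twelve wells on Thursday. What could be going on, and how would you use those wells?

My best bet is that the new liposomes carry too much biotin lipid, giving a crowded streptavidin layer that cells struggle to move. Even a sluggish layer can look uniform and refill in five minutes. Check the spreadsheet's units and stock concentrations against your vials, ideally with your technician. A typical mix is DOPC with 0.01 to 0.1 mol% biotin lipid and 5 to 12.5% nickel-NTA lipid.

Next I'd suspect cooler wells in the new room, since that slows centralisation. Measure a dummy well and prewarm everything to 37°C. Third is too little ICAM-1, so confirm that your NTA lipid is the nickel-loaded form.

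On Thursday, use one donor and six conditions in duplicate: your current liposomes, a recalculated batch from fresh stocks, and that recipe with tenfold less biotin, each with your usual handling and at a verified 37°C. Rescue by warming points to temperature, by less biotin to crowding, and by the remake to a mixing error or oxidised lipid.

Beforehand, compare antibody and ICAM-1 brightness on cell-free bilayers and repeat the bleach, imaging every few seconds. A 10 µm spot should half recover in roughly 5 to 20 seconds.

If nothing helps, try fresh ICAM-1, match the cells' days since stimulation to spring, and film whether clusters move inward.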